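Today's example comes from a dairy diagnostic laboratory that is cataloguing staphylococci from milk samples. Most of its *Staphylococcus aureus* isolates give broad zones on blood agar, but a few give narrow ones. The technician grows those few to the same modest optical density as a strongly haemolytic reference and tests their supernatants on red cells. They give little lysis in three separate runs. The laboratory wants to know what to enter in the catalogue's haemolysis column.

For now, I would enter "unresolved". Matching the cultures seems fair, but it assumes that all strains become active at the same point in growth. A strain whose activity appears late will look weak in every early replicate, and it may look weak on agar too.

So run pilot growth curves and choose a second, denser harvest. At both harvests, test independent cultures beside a density-matched strong reference and a known weak control. Convert the absorbances to percentage lysis with 100 × (sample − broth)/(detergent − broth), diluting the supernatants if lysis saturates. Compare with the reference separately at each density, allowing for multiple comparisons and control variation.

An isolate earns the word "weak" by staying clearly lower both times. One that catches up is strong in capacity and density dependent. Begin with any that are unrelated to your established weak strains.

This lesson comes from *Brachyspira hyodysenteriae*, where an isolate can lag at OD600 0.25 and match the reference at 0.55. Don't assume those numbers transfer to staphylococci. Your own later harvest will show whether the problem does.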